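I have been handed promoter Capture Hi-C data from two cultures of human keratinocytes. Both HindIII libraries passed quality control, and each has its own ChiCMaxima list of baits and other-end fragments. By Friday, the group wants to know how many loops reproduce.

Most people would join the lists on fragment pairs. But sparse sampling shifts peaks, so even good replicates often miss. Exact agreement runs from under 10% with ChiCMaxima to about half with GOTHiC, whose loops aren't necessarily better.

I'll measure each call's distance to the other culture's nearest call for that bait, choose a tolerance from the distribution, starting at 20 kb, and report exact and tolerant agreement with denominators. Matches that wide can't pinpoint enhancers. Since labs' results are mixed, I'll overlay bait profiles to check that our peaks really recur.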